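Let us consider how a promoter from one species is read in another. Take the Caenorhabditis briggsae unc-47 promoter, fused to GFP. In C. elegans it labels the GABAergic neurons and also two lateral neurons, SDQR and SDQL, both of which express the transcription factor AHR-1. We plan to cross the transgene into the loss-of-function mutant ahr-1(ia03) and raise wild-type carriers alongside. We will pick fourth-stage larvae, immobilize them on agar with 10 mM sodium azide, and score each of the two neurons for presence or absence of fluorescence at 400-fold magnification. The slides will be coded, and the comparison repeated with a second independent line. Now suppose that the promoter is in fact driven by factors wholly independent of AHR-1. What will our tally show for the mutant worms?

If the promoter ignores AHR-1, the tally can fall only if the mutation removes the cells or makes them hard to find. So I first ask whether SDQR and SDQL still exist in the mutant. With about fifty worms per group, I would need to lose roughly a fifth of the cells to see a convincing drop. AHR-1 influences the differentiation, migration and axon guidance of these neurons, but they are still born and survive without it, so loss on that scale is unlikely.

Displacement is more plausible, particularly for SDQR, which can settle more ventrally than usual. I would expect shifts of roughly tens of micrometres, against a field about 500 micrometres across at 400-fold magnification and a larva only about 40 micrometres thick. The cell should remain in view if I focus through the animal. The GABAergic cell bodies in that region lie in the ventral cord, so a lateral neuron should usually remain distinguishable.

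Could the signal fade while I score? Azide blocks respiration within minutes, but the GFP has accumulated over many hours and mature GFP needs no energy to fluoresce. Ten or twenty minutes on the pad should change little, and both genotypes get the same exposure.

I therefore expect the mutants to show fluorescent SDQR and SDQL at about the same frequencies as their wild-type counterparts, in both lines. Those frequencies may be below 100% and may differ between the two neurons or lines. Some SDQR cells will probably be out of position, and I would count them as positive.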